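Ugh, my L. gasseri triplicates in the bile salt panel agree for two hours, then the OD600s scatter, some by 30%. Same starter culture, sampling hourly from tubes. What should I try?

My best bet is that you're sampling an uneven suspension. L. gasseri often clumps and settles, and bile can make that worse. Vortex each tube for ten seconds just before sampling, draw from the same depth, then invert the cuvette and read immediately. Dilute anything above about OD 0.6 in the same medium.

The other strong candidate is the bile salt coming out of solution, particularly if the scatter is confined to certain salts. As the culture acidifies, glycine conjugates can precipitate. Many L. gasseri strains also deconjugate bile salts, releasing poorly soluble free acids. Either would fit a two hour delay. Try 100 mM MES at pH 6.5 in every tube, controls included, and check the final pH. Buffering won't stop deconjugation, so some haze may remain.

If it's only glycodeoxycholate and you're using GAM broth, tilt those tubes. At 0.1% this salt can gradually set the medium, making the readings invalid. If they've thickened, try 0.05% and check that it flows for the whole run.

If each tube follows its own smooth curve instead of jumping around, suspect real growth differences from repeated opening and cooling. Keep the tubes in a 37°C water bath with equal headspace, or prepare a separate sealed tube for each time point from one inoculated batch.

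To tell these apart, first see whether your bile-free controls scatter too, which would point to clumping or handling. Then read three aliquots from one troublesome tube, before and after vortexing, and look at a drop under the microscope for cell clumps or crystals. Watch for slowly filling tips or trapped bubbles, which suggest gel. Finally, measure that tube's pH and acidify some uninoculated bile medium to match. If it clouds or thickens, the salt is interfering, although a clear result doesn't exclude deconjugation.

If one salt still misbehaves, use plate counts at 0, 3 and 6 hours for it and the control, vortexing well before each dilution. The culture must still be liquid, since aliquots of gel give unreliable counts too.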